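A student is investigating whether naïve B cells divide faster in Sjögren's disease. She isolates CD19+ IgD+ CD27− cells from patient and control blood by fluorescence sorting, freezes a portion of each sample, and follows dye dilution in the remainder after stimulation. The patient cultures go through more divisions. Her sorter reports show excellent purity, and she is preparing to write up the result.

**1. What alternative explanation survives her purity reports?**

Patient cultures may have started with more memory cells, which often respond faster. Those sharing the sorting phenotype count as pure on reanalysis. They can approach a third of a computational CITE-seq gate, though sparse evidence suggests that sorted fractions are mostly unmutated. This mismatch is unresolved and laboratories report different things, so she must examine her own samples.

**2. How should she use the frozen portions?**

She should sequence every donor's receptors, recording isotype and mutations per sequence. True naïve cells carry essentially germline IgM/IgD. An IgM sequence with a dozen mutations points to memory, while one with two is inconclusive. If memory content differs by group, she should test whether the proliferation effect survives adjustment for it.

**3. Should she sort again more tightly?**

She should consider it only after demonstrating contamination. She could then pilot polygons retaining CD20-low/mid, CD24-low/mid, CD21-mid cells. These gates rest on computation alone, lose many cells and do not remove disease confounding, so the receptor comparison remains necessary.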